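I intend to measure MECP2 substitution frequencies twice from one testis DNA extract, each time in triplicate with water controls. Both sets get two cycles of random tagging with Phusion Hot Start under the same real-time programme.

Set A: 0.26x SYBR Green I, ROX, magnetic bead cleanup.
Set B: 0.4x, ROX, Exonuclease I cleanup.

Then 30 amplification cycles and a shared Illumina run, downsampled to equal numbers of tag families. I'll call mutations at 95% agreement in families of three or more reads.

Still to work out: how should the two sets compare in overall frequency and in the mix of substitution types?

Let's start with what survives our consensus filter. Late PCR and sequencing errors mostly disappear, but anything miscopied during tagging can fill a whole family. Phusion contributes roughly one error per million bases per copy, while deaminated cytosine and oxidised guanine can plausibly contribute ten times that. True mutations at ordinary sites lie well below both.

Could the extra SYBR Green shift that background? We have very roughly 0.5 versus 0.8 µM dye, against about 30 µM base pairs if we use a microgram in 50 µl. That is sparse binding at ordinary qPCR concentrations, with only seconds of illumination over two cycles. Even if dye caused a fifth of A's errors, a proportional increase would raise B's total by only about 10%. We would need dye damage to dominate before approaching a 1.5-fold difference, which is unlikely at this exposure.

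Now let's compare cleanups, since surviving tag primers could relabel later, error-bearing copies. If we start with roughly 500 nM and leave 0.1 to 1%, we have 0.5 to 5 nM competing against hundreds of nanomolar amplification primer. Late retagging mostly yields singletons, which we discard, and early retagging adds only a few high-fidelity copying steps. Either cleanup should therefore suffice.

So we should expect similar overall frequencies, roughly of order 10⁻⁵ per base, and a similar spectrum, probably led by C>T/G>A and G>T/C>A. Both sets share the extract and tagging heat exposure, so their agreement will largely reflect shared damage background, with true germline frequencies generally lower.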